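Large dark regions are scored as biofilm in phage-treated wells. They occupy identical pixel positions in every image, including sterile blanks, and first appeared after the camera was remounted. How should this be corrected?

These are almost certainly shadows from dust or misalignment introduced during remounting. Clean the adapter and sensor window with a blower, reseat the camera, and check that a blank looks even.

For existing images:

- Build a flat-field reference from the median of 10 to 20 blanks taken after remounting at matching settings.
- Subtract a dark frame from both image and reference, divide the image by the reference, and rescale.
- Mask any nearly black regions instead, excluding them from both biofilm area and total area.
- Reanalyse every affected well, including controls, with one fixed threshold. Automatic thresholds can latch onto shadows in cleared wells, which would explain the apparent phage effect.

Corrected blanks should score near zero. Take fresh references whenever the camera is moved or cleaned.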